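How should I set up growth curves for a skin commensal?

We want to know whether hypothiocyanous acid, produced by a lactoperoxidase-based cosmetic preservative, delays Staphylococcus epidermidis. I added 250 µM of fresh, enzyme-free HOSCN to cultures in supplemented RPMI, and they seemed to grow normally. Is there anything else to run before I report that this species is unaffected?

Your only medium was RPMI, and that matters. In its relative S. aureus COL, 250 µM does little in supplemented RPMI but halts growth for around two hours in LB, even though rich broth seems likelier to soak up an oxidant.

That ranking is not established for your species, so test it. Treat density-matched LB and RPMI cultures with one HOSCN batch, alongside equal-volume buffer controls, and track OD for four hours. A delay only in LB makes your conclusion medium-specific. If neither responds, verify the stock before claiming tolerance.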